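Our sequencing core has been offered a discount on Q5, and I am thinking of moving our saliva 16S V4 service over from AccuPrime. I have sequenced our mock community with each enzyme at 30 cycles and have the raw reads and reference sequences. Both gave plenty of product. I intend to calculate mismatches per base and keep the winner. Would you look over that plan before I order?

Compare chimera formation before ordering. Q5 may win on raw mismatches yet make several times more hybrids between related templates. Denoising largely erases the mismatch advantage, whereas chimera callers leave many hybrids behind.

Generate every two-parent chimera from your references. In each dataset, before chimera removal, flag reads having at least three fewer mismatches to a chimera than to their best reference. Calculate 100 × flagged / total, then measure denoised base errors on the remainder. If those errors are similarly low, keep whichever enzyme makes fewer chimeras.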